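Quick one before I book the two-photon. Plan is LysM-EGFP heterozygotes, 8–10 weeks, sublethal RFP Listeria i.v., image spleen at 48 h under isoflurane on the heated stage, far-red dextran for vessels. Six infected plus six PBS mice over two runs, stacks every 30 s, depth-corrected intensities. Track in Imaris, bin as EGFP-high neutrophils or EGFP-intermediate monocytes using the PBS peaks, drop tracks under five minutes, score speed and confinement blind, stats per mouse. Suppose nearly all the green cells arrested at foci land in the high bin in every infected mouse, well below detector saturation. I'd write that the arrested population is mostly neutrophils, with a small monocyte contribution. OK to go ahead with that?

That sentence turns brightness into cell identity, so I want to know what else could put an arrested cell in the high bin. Saturation is excluded, and depth is corrected. Dropping short tracks mainly removes fast cells, which matters little for the makeup of an arrested population. Anaesthesia and surgery could alter movement, but are unlikely to change EGFP content much during imaging.

The thresholds are harder to defend. Bright neutrophils and dimmer monocytes are a pattern seen in resting animals, and using the PBS peaks assumes each lineage keeps its brightness during infection. EGFP here reports lysozyme promoter activity, which can rise as monocytes activate and differentiate. By 48 hours, Listeria foci are recruiting many inflammatory monocytes into exactly that state. Those cells also enlarge and pack together, so segmented objects can pick up their neighbours' fluorescence. Meanwhile, immature neutrophils released from marrow may be dimmer. The populations could overlap most at the very place being scored.

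Would agreement across all six infected mice reassure me? Not much, because a shift caused by infection would recur in every animal. Neutrophils may truly dominate, but a nearly empty intermediate bin, when I expect plenty of monocytes, is also what monocyte brightening would produce. Flow cytometry of infected spleen could reveal overlap, though it would mix cells from the foci with everything outside them.

I'd book the microscope, but I'm fairly sure that EGFP alone risks counting activated monocytes as neutrophils. My one addition would be to fix each spleen after imaging, preserving EGFP, and stain sections for Ly6G and Ly6C to identify the bright cells in comparable superficial foci. If those are mostly Ly6G-positive, your sentence is reasonably supported. Until then, I'd describe the arrested population only as EGFP-high myeloid cells.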